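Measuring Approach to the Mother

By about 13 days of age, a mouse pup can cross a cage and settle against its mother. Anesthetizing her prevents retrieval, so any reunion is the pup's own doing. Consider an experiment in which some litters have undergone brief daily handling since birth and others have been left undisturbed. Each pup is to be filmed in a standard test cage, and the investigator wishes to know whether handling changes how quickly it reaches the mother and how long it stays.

The test floor should smell of home. Although fresh bedding seems the natural way to control odor, most pups may freeze on it despite the mother's presence. The likely explanation is that unfamiliar surroundings suppress movement. Latencies then gather at the time limit, concealing real differences or allowing an effect of handling on fear to pass for an effect on attachment.

Begin by setting aside enough soiled bedding from each home cage to test that litter, matching the collection site and days since cage change. For every trial, combine 30 cc of this material with 100 cc of clean corncob, which gives about 23% soiled bedding by volume. Distribute it uniformly, because a concentrated patch could attract the pup.

Place the mother in the same position each time, set a single pup at the opposite end, and record from overhead for five minutes. Both the mother and the waiting pups need warmth. After each trial, empty, clean and dry the cage, then lay another portion of the same litter's mixture.

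These proportions are workable, but the best ratio is not established, and the need may vary with strain and age. Check with untreated pups from several litters that most set off and arrive. Freezing calls for another look at the bedding before any increase in duration. Steady movement with late arrival justifies a longer trial, at the cost of longer separation. Hold the final conditions constant across groups.

For scoring, mark one zone along the mother's belly and another along her back. Report whether the pup entered either, when it first did so, its combined time in both, and its mean distance from the nearer zone. Report immobility as its own measure. Retain pups that never arrive as censored observations. Because siblings vary considerably, test several from each litter and include litter in the statistical model.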